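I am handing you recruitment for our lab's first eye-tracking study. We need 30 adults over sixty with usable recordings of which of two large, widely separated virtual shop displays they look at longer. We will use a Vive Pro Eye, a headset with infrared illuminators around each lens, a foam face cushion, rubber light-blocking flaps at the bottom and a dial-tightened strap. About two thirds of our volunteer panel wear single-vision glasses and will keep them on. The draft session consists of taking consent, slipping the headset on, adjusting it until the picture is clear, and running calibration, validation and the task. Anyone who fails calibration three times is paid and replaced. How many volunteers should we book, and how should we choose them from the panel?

The tempting shortcut is to book only people without glasses, so let's see whether it buys us anything. We would lose two thirds of the panel and keep a rather unusual group of over-sixties. Single-vision lenses generally track acceptably, and with two large, widely separated displays, a few degrees of error should hardly change which one gets the look. Drooping lids and small pupils may cost us some recordings, but those occur without glasses too.

Suppose, though, that our glasses wearers kept failing calibration. We would blame reflections or ageing eyes, but what else would look identical? Think about slipping that headset over a pair of frames. They could catch the foam and sit crooked, or fold the rubber flaps inward over the lower illuminators. The person would still see a clear picture through the middle of the lens while the tracker lost some of its light. I am inferring that from the layout, so it is a risk, but our only fitting criterion would miss it entirely.

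Would three attempts sort it out? They wouldn't if the headset stayed in the same position, because we would just repeat the obstruction. We would then pay and replace a perfectly recordable person, gradually filtering out glasses wearers and convincing ourselves that glasses were the trouble. Booking more people would only hide that. Reseating the headset separates the explanations, since a fitting problem should clear and a difficult eye should remain difficult.

As for numbers, if 80 to 85 percent give usable data, 40 bookings yield about 32 to 34 recordings. That rate is my planning guess, and I am less sure of it than of the task's tolerance for glasses.

So let's book 40, drawn at random in the panel's proportions, roughly 27 with glasses and 13 without, and stop at 30 usable recordings. Change the fitting step so that we loosen the strap, place the headset over the glasses from the front, and check that the flaps lie clear of the illuminators before tightening. After any failed calibration, take it off and fit it that way again.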